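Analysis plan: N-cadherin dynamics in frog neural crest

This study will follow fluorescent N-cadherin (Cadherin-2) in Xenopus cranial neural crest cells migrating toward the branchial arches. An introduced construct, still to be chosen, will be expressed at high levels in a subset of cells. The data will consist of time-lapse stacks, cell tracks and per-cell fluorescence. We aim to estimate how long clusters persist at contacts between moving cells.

No cluster lifetime will be interpreted until bright cells have been shown to migrate like non-expressing neighbors in the same embryos. Simply analyzing the clearest cells would select those most exposed to a construct that may disturb their movement.

The starting construct will lack EC2–EC4 and carry mCherry instead of the cytoplasmic tail, with all other regions retained. In zebrafish cerebellar granule cells, this design allows bright cells to migrate, whereas strong expression of an ectodomain-deleted form with an intact tail prevents them from joining chains. Arrest by tagged full-length protein has also been described there, with weak support. We will combine the deletions because the sufficiency of either is unknown. Tolerance cannot be presumed to extend to frog neural crest.

Expression will be mosaic and induced near the onset of migration. Heat shock is workable in the fish, and we will check its suitability here. Sibling embryos will receive the tail-bearing dominant negative as a control for disruption.

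At the intensity required for cluster tracking, we will compare departure, direction and participation in the migrating stream, our counterpart to chain formation. Speed and shape will be recorded but will not qualify a construct, since fish granule cells deprived of Cadherin-2 preserve both while straying individually. Should bright cells stall or leave the route, we will try lower expression and repeat the whole comparison.

In separate experiments, we will test colocalization and co-immunoprecipitation with differently tagged full-length N-cadherin. The zebrafish reporter co-precipitates with such a partner from cultured cells, but ours requires its own confirmation. A membrane counterstain will identify surface clusters, each timed from appearance to disappearance.

Results will be stated as reporter lifetimes, because pairing with endogenous cadherin and agreement with its distribution are unestablished. If native quantities become necessary, endogenous tagging will be attempted first. We will draw no conclusions about tail-dependent regulation and will not use the construct as a functional substitute.

Lifetime analysis will proceed only at an expression level that passes the migration comparison.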